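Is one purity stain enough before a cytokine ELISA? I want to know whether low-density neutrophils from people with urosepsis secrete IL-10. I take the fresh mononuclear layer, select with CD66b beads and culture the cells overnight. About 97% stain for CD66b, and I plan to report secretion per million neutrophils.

The usual practice is to read CD66b purity as neutrophil content, but in sepsis that can count monocytic cells as neutrophils. The beads can collect CD66b-low CD14⁺CD15⁻ monocytic cells as well as CD66b-high granulocytes, and your 97% would include both. Monocytes can make plenty of IL-10, so even a minority could supply much of your signal.

Check each donor before and after selection with a viability dye, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Display CD14 versus CD66b for live single cells, leaving monocytes inside the scatter gate. Take positive thresholds from fluorescence-minus-one controls, split dim from bright where the populations fall, and report both shares. CD15 alone may not resolve them.

To credit secretion to neutrophils, culture sorted CD66b-high CD14⁻ cells, or remove CD14⁺ cells beforehand and confirm that they are gone. Otherwise, report secretion per million CD66b⁺ cells and give their composition. Little is known about how often the mixture is substantial, so let your own plots decide.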